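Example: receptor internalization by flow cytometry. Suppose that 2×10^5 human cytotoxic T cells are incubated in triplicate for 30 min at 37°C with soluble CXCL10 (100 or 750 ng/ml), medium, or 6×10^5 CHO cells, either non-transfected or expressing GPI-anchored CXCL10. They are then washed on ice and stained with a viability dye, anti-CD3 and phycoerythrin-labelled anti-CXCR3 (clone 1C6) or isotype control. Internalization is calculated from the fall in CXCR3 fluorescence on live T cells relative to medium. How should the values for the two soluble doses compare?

CXCL10 is about 8.6 kDa, so your doses are roughly 12 and 87 nM. In an assumed 100 µl, the lower dose supplies about 1 pmol. At roughly 10,000 to 50,000 receptors per cell, the T cells carry only 3 to 17 fmol, so ligand is in large excess at both doses and will not run out.

Saturation could narrow the difference. Binding affinity is around the low nanomolar range, so both doses should occupy much of the receptor. However, substantial internalization generally takes more chemokine than binding alone would suggest, often tens of nanomolar, and the lower dose is unlikely to be maximal. Uptake occurs over minutes, making 30 minutes sufficient, and washing on ice largely stops further uptake and recycling.

I also considered whether bound CXCL10 could hide receptor from 1C6, which recognizes the N-terminal region involved in chemokine binding. To explain the result, chemokine would have to remain on much of the surface receptor through washing and then exclude the antibody throughout staining. Free ligand has been removed by then, the bivalent antibody is in excess, and receptors engaged at 37°C are readily internalized. Some masking could inflate the percentages, but it is unlikely to dominate, and it would not reverse the order of the doses. Cells exposed to 750 ng/ml entirely on ice would give you a simple estimate of it.

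You should see lower CXCR3 fluorescence, and therefore greater calculated internalization, at 750 ng/ml than at 100 ng/ml, with both showing a loss relative to medium. The increase will be much less than the 7.5-fold difference in dose because the response is approaching its plateau. As a rough guide, expect a loss of a quarter to a half at the lower dose and a half or more at the higher one, depending on the cells' activation state.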